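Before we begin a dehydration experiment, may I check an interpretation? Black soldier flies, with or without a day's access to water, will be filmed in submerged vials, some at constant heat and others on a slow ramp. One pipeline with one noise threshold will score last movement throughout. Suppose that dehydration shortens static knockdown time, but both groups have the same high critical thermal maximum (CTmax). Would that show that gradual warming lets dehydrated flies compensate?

Using identical settings in two procedures doesn't guarantee identical errors. A cutoff discards some true signals and admits some false ones, and when you keep only the latest detection, a change in background can turn an early answer into a late one. If noise sets that answer, real differences can vanish too.

On your ramp, dehydrated flies might collapse first while bubbles or flicker keep both groups apparently moving. You would then credit them with compensation that never occurred.

That result alone wouldn't support your reading. A threshold suited to constant heat can score knockdown far too early and still put CTmax too high, probably because artifacts after coma dominate in warming water. Support for this is confined to one rig, so validate each assay independently. Measure noise with dead flies under both programmes, and hand-score a subset of all four combinations of assay and treatment. Within each assay, check the sign of automated minus manual values and test for a method-by-treatment interaction. Also compare last midline crossing and total distance moved, which can expose effects that last movement hides.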